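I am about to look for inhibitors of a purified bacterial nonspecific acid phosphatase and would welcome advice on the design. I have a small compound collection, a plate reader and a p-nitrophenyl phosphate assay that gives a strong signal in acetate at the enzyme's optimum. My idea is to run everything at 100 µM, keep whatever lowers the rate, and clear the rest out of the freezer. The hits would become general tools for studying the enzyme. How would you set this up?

Screening only at the optimum is customary, but it can discard real inhibitors, because a ligand that stimulates in acid may inhibit at pH 8. How often this happens is unknown, so test every compound in both acetate at pH 5.6 and Tris at pH 8. Compensate for slow alkaline turnover with more time or enzyme, keeping rates linear. Quench with NaOH, read at 405 nm, subtract blanks and divide by the vehicle rate at the same pH. Never average the two results. Keep anything that reproducibly inhibits at either pH, and note which one.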